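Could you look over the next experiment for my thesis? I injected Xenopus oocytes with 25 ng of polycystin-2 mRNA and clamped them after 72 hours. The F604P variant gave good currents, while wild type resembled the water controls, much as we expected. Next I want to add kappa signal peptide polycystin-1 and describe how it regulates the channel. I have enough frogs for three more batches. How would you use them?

Give wild type a full seven days after injection, and raise its dose to 90 ng. It can produce measurable current without a partner, but even that dose may show nothing on days 3–5, so your blank recordings settle little.

Do not build the chapter on F604P. Your polycystin-1 should roughly double wild-type current and surface expression while weakening rectification. With F604P, expect less inward current, stronger rectification and unchanged surface expression. You could end up calling an enhancer an inhibitor.

Use batch one to establish conditions, because this schedule rests on a single laboratory's continuously shaken cultures. Inject 30, 60, 90 or 120 ng, with generous spares, and sample days 5 and 7. ND96 plus antibiotic at 16–18 °C is reasonable, though not specifically validated. Choose a condition that keeps cells healthy and clearly beats equally old water controls.

Record in buffered 100 mM NaCl, omitting calcium because it reduces current in both directions. Hold at −50 mV, step from −100 to +100 mV in 20 mV increments, and read the end of each 400 ms pulse.

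Spend batch two excluding leak and endogenous current. Above all, the pore mutant D643K should suppress your signal when co-injected 1:1, without changing background by itself. Overlay scaled curves too: polycystin-2 rectifies slightly outward, while endogenous current decays during depolarization and diverges beyond roughly +25 mV. Switching to 100 mM KCl should enlarge inward current and straighten the curve. In 100 mM chloride salts of K⁺, Na⁺, Ca²⁺ and NMDG⁺, expect reversal near −4, −11, −36 and −51 mV. Include 10 µM T16A(inh)-A01, which only partly blocks calcium-activated chloride current. Also stain an extracellular tag without permeabilization.

In batch three, compare wild type with and without polycystin-1. If F604P runs alongside, use 30 ng, as twice that can be lethal by day 5.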